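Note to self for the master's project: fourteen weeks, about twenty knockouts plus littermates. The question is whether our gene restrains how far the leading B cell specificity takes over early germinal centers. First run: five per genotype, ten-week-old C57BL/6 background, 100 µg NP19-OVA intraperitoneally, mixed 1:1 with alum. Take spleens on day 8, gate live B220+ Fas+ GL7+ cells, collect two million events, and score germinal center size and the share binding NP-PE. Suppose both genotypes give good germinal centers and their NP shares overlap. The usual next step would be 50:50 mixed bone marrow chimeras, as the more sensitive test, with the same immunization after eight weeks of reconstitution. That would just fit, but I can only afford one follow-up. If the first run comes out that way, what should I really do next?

Good germinal centers in both genotypes would rule out failed immunization, and two million events should give ample cells to score. Five mice per group could miss a modest effect, which is the attraction of chimeras. But first I need to know whether this immunization gives the gene anything to restrain.

I start with what goes into the syringe. Ovalbumin has about twenty lysines, and NP couples to amines, so NP19 means most of them are modified. B cells meet a dense array of hapten on a carrier whose own epitopes may be masked or altered. OVA peptides can still recruit T cell help, but NP-specific cells capture the antigen avidly and collect that help. I could therefore get excellent germinal centers with hardly any rival specificity. If NP already wins about as fully as it can in wild type, losing a restraint would change little.

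Would an NP share well below 100% reassure me? Not entirely, because the unstained cells could include NP-specific cells with low affinity or little surface receptor. My stain never shows that a competitor exists.

Chimeras would make the genotypes compete and could expose a cell-intrinsic advantage, but the same antigen would carry over the same possible ceiling on the contest between specificities. If the gene acts through something shared, such as secreted antibody, the wild-type half could also mask the defect. Eight weeks of reconstitution would leave no time to recover from another ambiguous result. Sampling later would be cheaper, but would drift from my question about early germinal centers.

I'll use the roughly fifteen remaining knockouts and their littermates for a day 8 repeat with lightly conjugated NP-OVA, around three to five NP per molecule, keeping the dose, alum and route. I'll add a labeled OVA probe so I can see whether rivals are actually present. The ceiling is a risk I have inferred, and the gene may truly do nothing here, but I'm fairly confident this is the more informative follow-up.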